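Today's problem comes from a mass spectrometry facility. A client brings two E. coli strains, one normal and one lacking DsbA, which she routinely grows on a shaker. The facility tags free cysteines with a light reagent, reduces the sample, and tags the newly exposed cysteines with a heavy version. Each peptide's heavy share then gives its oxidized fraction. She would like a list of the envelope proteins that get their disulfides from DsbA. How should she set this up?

Most of you would match the flasks, match the shaking speed, and compare peptides. But some periplasmic proteins acquire disulfides without DsbA, probably from air, and equal aeration leaves that reaction running.

It need only beat growth. For a stable protein, the reduced fraction is roughly the oxidation half-time divided by the sum of that half-time and the doubling time. Suppose those are five minutes and an hour. The mutant's protein is then over ninety percent oxidized, and even a perfect spectrometer will report little difference.

So the decisive step is to restrict oxygen during growth. Fill 15 mL screw-cap tubes to the top with MOPS-glucose cultures of each strain, seal them, and incubate at 37 °C. Keep a shaken pair going too. Start thin, so that most protein is made after oxygen drops. An OD600 of 0.01 to 0.02 without shaking is sensible, though untested.

Read growth from spare tubes. At 0.4, or sooner if growth is flattening, open a harvest tube and immediately put 1.8 mL into 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Give it at least twenty minutes on ice, then tag, digest and measure.

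For each peptide, calculate heavy over heavy plus light. This already accounts for abundance, so don't rescale to total heavy signal, much of which comes from substrates. Divide wild type by mutant within each oxygen condition. Follow up repeatable ratios of 1.5 or more in envelope proteins with conserved cysteine pairs, and look for proteins that vanish, since they may have been degraded.

Then consult OmpA. It should stay oxidized in wild type and be most reduced in the sealed mutant. Otherwise, suspect bubbles, oxidants in the medium, or handling.

Remember that the evidence for this effect is narrow, and sealed tubes alter metabolism without being strictly anaerobic. A hit there may manage perfectly well without DsbA in air.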